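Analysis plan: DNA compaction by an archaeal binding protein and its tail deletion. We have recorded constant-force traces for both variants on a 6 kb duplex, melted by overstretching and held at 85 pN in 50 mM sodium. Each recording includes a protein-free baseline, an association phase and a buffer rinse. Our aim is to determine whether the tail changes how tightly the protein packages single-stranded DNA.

The primary outcome will be shortening on a true single strand. The existing tethers probably retain their complement, so a variant that merely couples the strands better would spread the load and appear to package DNA more tightly.

Before comparing variants, we will fit the bare single-strand extension x(F) to an extensible freely jointed chain and compute x(85) − x(42.5). This complete-coupling prediction is about 0.05 nm/nt, or 300 nm here, assuming that one strand starts taut and the other slack. Amplitudes at or below it will not be translated into packaged length.

We will then prepare single strands by exonuclease digestion, verify their elasticity, and measure both variants at 85 pN in the same buffer. Association and rinse rates will give occupancy at concentration c as c/(c + koff/kon). Shortening lost despite comparable occupancy will be attributed to the second strand, with coupling reported as an inference because we cannot observe it directly.

Conclusions about the tail will rest on single-strand measurements from 10 to 85 pN, since high tension could conceal a difference.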